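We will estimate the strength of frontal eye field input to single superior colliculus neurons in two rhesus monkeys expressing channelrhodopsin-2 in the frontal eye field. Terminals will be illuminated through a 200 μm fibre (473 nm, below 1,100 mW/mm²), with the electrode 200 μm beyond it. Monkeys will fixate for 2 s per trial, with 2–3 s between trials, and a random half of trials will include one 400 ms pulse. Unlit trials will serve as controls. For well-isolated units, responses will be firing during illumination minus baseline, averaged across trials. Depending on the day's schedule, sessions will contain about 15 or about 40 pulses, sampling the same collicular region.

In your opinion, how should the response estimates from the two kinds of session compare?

The number of pulses changes the expected average only if responses depend on earlier pulses. Besides opening channels, blue light heats tissue and can cause photochemical injury. The maximum here is about 35 mW, or 14 mJ per pulse, delivered on average every nine seconds or so. Warming of roughly a degree or two should largely dissipate between pulses, and total exposure is only 6 or 16 seconds. To lower the longer sessions' mean by 20%, responses to the extra 25 pulses would have to fall by about a third, which is unlikely with such brief exposure at a duty cycle below 5%. Injury on that scale should also show in waveforms or firing on unlit trials.

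Light also desensitises channelrhodopsin and depletes transmitter at driven terminals. Both recover substantially over seconds, and any residual depression should settle within the first few pulses. Even a first response 50% larger than the rest would raise a 15-pulse mean by about 3% and a 40-pulse mean by about 1%.

Finally, the electrode can generate photoelectric transients when illuminated. These cluster at pulse edges, can be distinguished from well-isolated spikes, and would be the same per pulse in either kind of session.

The two kinds of session should therefore give essentially the same mean response. Estimates for individual neurons will be noisier with 15 pulses, with standard errors about 1.6 times as large, the square root of 40/15. The sessions can be pooled, allowing for that difference in precision.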